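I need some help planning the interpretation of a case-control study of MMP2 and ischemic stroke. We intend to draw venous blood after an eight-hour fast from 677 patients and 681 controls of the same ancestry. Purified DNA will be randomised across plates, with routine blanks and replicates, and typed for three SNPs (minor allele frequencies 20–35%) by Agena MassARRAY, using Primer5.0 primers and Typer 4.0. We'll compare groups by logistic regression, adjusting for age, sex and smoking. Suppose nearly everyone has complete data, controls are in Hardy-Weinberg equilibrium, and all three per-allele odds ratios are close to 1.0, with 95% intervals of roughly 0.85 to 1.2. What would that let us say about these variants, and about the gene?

Genotyping errors could pull odds ratios towards 1, but hiding a substantial effect would take frequent miscalls. Near-complete data and Hardy-Weinberg equilibrium argue against that, replicates would expose it, and randomised plates spread errors across both groups. Miscalling around 1% would barely move a true odds ratio of 1.3.

You could therefore report no evidence of association between these three variants and ischemic stroke in this population, with per-allele effects beyond roughly 15% lower or 20% higher odds unlikely. Smaller effects remain possible. The conclusion extends to tightly linked variants, but leaves open other MMP2 variation and the protein's role in stroke.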